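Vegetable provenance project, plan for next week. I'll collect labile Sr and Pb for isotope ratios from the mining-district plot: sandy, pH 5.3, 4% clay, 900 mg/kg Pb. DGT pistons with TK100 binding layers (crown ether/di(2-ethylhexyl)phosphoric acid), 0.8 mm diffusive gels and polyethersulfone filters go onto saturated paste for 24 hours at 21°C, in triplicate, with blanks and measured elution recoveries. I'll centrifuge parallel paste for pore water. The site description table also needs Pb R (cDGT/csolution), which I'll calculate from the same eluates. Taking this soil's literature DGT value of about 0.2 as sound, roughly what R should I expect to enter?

My first impulse is to copy 0.2, but R only transfers between samplers if each acts as a passive sink, with the soil controlling resupply. The literature value presumably came from Chelex, so I need to consider what changes with TK100.

Could the layer fill with lead? Even at 1 mg/L in pore water, an R of 0.2 means only about 5 µg per piston in a day. That is a small load, and the crown ether strongly prefers Pb, so calcium competition should trouble Sr first. Incomplete elution is covered by my measured recoveries. Colloidal Pb in the centrifuged water would inflate the denominator, but it would probably have affected the published value similarly.

What I can't dismiss is what the resin gives back. Di(2-ethylhexyl)phosphoric acid is a cation exchanger, and in its acid form it releases two protons for each divalent ion bound, including abundant Ca and Mg. Millimolar calcium could deliver several micromoles in 24 hours, sending perhaps ten micromoles of acid back into the half gram of soil nearest the window. That is about 20 mmol/kg, and sand with 4% clay at pH 5.3 has no carbonate and little else to buffer it. A local drop of half a unit to a unit is plausible, enough to raise dissolved Pb severalfold from a 900 mg/kg store. My parallel paste never sees that acid, so only the numerator rises. Blanks and recoveries would look fine throughout.

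I therefore expect an apparent R well above 0.2, roughly 0.6, and a value over 1 is possible. I'm fairly confident of the direction, but much less of the size, which depends on calcium supply and organic matter. The isotope ratios should be less sensitive, provided the extra Pb comes from the same mining-dominated pool. Since the table is meant to describe the soil, I'll add three Chelex pistons to the same paste and enter their R, which should be near 0.2.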